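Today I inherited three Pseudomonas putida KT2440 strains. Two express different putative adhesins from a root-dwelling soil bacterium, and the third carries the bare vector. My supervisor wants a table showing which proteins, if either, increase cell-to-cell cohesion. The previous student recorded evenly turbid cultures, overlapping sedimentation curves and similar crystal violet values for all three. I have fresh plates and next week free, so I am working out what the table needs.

My first impulse is to enter "no" twice, but nothing so far has pushed these cells together. Sedimentation relies on chance encounters producing large clumps, while the stain reports what clings to a surface. Either protein might hold neighbors only after close contact. I need a separate column for how readily a pellet comes apart.

I will bring late exponential cultures to OD600 0.5 with growth medium and transfer 5 mL of each into the same type of 15 mL tube. They get five minutes at roughly 3,200 × g and 4 °C.

Then I must resist my usual habit of pouring off and resuspending. The undisturbed pellet is the thing I am testing. Each tube goes straight onto the roller, liquid included, at 33 rpm and room temperature. I will draw three 100 µL aliquots from the top for OD600 at 0, 30, 45, 60, 90 and 120 minutes. Once sampling ends, I can mix thoroughly and compare totals, in case a strain merely grew less or lysed.

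Support for these settings is narrow and comes from a marine organism, so I don't know what effect size to expect. I will first try the vector strain, changing the spin and schedule until its release spans several readings. After that, I need at least three independent runs, each with a four-hour settling comparison.

Each run gives one area per strain: Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2. Those areas go into a one-way ANOVA followed by Tukey's test. Aliquots don't count as replicates.

A reduced area earns the entry "slows dispersal". I can't translate that into bond strength, and packing or tube adhesion might play a part. To enter "no", I need evidence that the protein reaches the surface, plus a confidence interval for the area difference wholly inside a preset margin. I'll choose that margin before starting.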